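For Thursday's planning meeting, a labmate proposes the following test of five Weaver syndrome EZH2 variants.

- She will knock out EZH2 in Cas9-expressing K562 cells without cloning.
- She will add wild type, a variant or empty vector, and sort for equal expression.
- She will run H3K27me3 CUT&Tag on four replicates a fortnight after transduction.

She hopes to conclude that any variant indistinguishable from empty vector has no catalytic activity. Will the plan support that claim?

Most people would subtract empty vector, scale to wild type and call anything near zero inactive. Here that will not support the claim. In bulk K562 knockouts at this time point, empty vector leaves more H3K27me3 than rescue with catalytically dead EZH2 Y731F. A variant that ties with empty vector therefore sits above a dead enzyme and may retain real activity. Four replicates and careful sorting cannot correct a misplaced zero.

She should add a Y731F arm in the same backbone and take it through the same transduction, sort and harvest. She should also confirm that the five variants assemble normally into PRC2, since the comparison assumes that they share the dead protein's background.

Each score then becomes 100 × (variant − Y731F)/(wild type − Y731F), using normalized signal. Scoring empty vector the same way will show how wide the gap is in her hands.

If the two controls match, she can use either. If empty vector is higher, as expected, she should set zero with Y731F, display empty vector beside it, and reserve "no detectable activity" for variants that match Y731F.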